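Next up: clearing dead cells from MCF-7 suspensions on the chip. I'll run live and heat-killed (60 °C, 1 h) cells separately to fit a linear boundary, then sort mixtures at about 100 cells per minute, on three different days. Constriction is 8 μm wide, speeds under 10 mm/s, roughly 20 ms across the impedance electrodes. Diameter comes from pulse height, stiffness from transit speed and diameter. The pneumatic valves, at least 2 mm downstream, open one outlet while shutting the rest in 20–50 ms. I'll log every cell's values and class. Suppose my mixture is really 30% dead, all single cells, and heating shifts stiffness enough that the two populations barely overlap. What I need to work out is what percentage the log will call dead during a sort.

The logged percentage depends on what happens at the electrodes. At 100 cells per minute, cells arrive on average 600 ms apart, against a 20 ms measurement. Only about 3% will arrive while another is being measured, too few to shift the result much.

Valve switching could disturb upstream flow and distort a following cell's apparent stiffness. In a 30:70 mixture, successive cells differ in class about 42% of the time, requiring roughly 0.7 switches per second. Adding the measurement time to each 20–50 ms switch, roughly 3–5% of readings would overlap one, or about 10% if the valves operate for every cell. Opening one outlet while closing the others largely preserves flow, and the narrow constriction should supply much of the resistance. Only a fraction of those readings would therefore cross a boundary between well-separated populations.

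Heating also makes membranes leaky, which can reduce pulse height and apparent diameter. However, the boundary is fitted to identically killed cells measured the same way, so that shift is already included. Undercounting would require their pulses to disappear into the noise, which is unlikely for a whole MCF-7 cell squeezed into an 8 μm channel.

The log should call about 30% dead, probably within a few percentage points. For illustration, 3% misclassification in each direction would give about 31%. Outlet purity is a separate quantity, since it also depends on valve timing as each cell reaches the junction.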